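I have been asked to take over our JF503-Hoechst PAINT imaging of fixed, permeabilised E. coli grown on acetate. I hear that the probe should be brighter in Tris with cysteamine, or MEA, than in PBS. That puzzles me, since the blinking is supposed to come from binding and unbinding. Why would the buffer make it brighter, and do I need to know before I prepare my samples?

Binding determines when I see a spot, but the solution can still affect how much light it gives. The gain itself is dependable in these cells. I can expect about a third less localisation uncertainty than in PBS, with events of similar length.

The cause is unsettled. MEA might quench triplet states or deplete oxygen. Alternatively, the dye's local environment might change. Leaving PBS also changes the pH, salt and buffer species, and those could explain the entire improvement without any contribution from the thiol. To credit MEA, I would need to compare against MEA-free Tris matched for pH and salt.

My job only requires good images, and the recipe works whichever explanation is right. Not knowing which ingredient matters is a reason to keep them all. I would avoid thiols if I were also imaging PAmCherry, which reducing buffers can impair, but I am imaging only DNA.

I will make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, bring it to pH 8.0 after the MEA goes in, and use it throughout.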